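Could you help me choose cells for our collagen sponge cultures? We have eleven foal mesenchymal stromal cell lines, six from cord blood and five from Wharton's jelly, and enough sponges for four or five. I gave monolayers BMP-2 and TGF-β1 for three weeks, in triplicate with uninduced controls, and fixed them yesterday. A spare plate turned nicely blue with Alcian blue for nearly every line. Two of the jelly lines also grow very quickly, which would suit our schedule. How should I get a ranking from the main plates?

Most people would dissolve the bound dye and rank by absorbance, but that adds together blue cells and blue matrix. A line that makes little cartilage in a sponge can stain about as strongly as a good one, with the colour held inside its cells. Dividing by cell number will not separate the two, and subtracting controls will not remove cellular staining that appears with induction. Find out where the blue is, and count only what lies outside cells.

1. Stain at pH 1 and have a colleague code the wells. Take paired brightfield and phase contrast images with 10× and 20× objectives. Extract nothing beforehand, because that erases the location.
2. Call each field unstained, intracellular, extracellular or mixed. This step matters most. Intracellular blue follows the cell bodies and leaves clear gaps, whereas matrix runs between and beyond them. Record dense clumps as unresolved unless their edges show matrix.
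3. Pass a line only if its extracellular staining reproducibly exceeds its controls. Blue cells alone fail, however dark they are.
4. Rank the passing lines by the fraction of induced fields with blue matrix, including mixed fields, minus the same fraction in controls. Differences within replicate scatter are ties.
5. Tabulate by tissue and break ties in favour of cord blood. A jelly line that deposits matrix stays in contention, but fast growth earns it no credit.
6. If you have spare cells, compare COL2A1 and SOX9 against one calibrator shared by all lines. Even a poor line can show a large fold induction over its own baseline.
7. After 28 days in sponges, check safranin O, type II collagen protein, type I collagen and mineralisation.

The evidence for this screen is qualitative and entangled with tissue source, and the score is unvalidated, particularly within one tissue. Give your fifth place to a rejected line so that you can test it.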